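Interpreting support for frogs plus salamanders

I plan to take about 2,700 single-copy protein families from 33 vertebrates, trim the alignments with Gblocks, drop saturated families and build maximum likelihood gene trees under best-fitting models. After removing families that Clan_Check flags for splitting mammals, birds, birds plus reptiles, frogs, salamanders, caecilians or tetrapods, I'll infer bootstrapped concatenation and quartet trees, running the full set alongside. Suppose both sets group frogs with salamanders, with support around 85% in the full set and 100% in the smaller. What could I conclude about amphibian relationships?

You could conclude that your data support frogs and salamanders as sister groups (Batrachia), with caecilians as their closest living relatives, provided amphibians come out monophyletic. Support is moderate in the full set and strong after filtering.

The grouping appears with and without the flagged families, and agreement between concatenation and quartet trees would show that it does not depend on how genes are combined. The filter is also not circular, because none of the groups you test specifies how the three orders are related.

Clan_Check might incidentally select genes by rate, composition or function. For that to explain the grouping, however, it would have to emerge only after selection, and the full set already recovers it. Such sorting could contribute to the rise from 85% to 100%, so that rise does not specifically demonstrate paralog removal, but the relationship stands either way. Stronger support from fewer genes suggests that the discarded families were adding conflict to an underlying signal for frogs plus salamanders.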